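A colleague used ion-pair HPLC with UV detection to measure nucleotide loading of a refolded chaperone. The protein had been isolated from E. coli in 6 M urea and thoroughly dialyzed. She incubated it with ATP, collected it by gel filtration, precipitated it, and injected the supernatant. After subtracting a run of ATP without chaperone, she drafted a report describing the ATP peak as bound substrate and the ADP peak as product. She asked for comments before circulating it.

The report needs one more measurement before either assignment holds: an extract of the same chaperone with no ATP added. Nucleotide from the bacteria can remain with a protein despite denaturation and dialysis. It has the same retention time and absorbance as nucleotide from the assay, and a run without chaperone leaves it uncounted. Loading could therefore be overstated, and the ADP might have been there all along.

She should first extract the stock as it stands. Little is known about how widely this happens, and the amount may be tiny, so each batch needs its own check. If it is negligible against her signal, her binding subtraction stands.

Otherwise, she should repeat the incubation in replicate with chaperone plus ATP, chaperone alone, ATP alone, and buffer. All four need identical gel filtration and extraction, with protein measured before precipitation. Standards belong in a confirmed nucleotide-free matrix, the two peaks must be resolved, and solvent runs should precede the no-ATP samples.

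For each nucleotide, she should calculate in moles, using each sample's own protein recovery:

- Total loading = (chaperone with ATP − ATP alone)/monomer.
- Baseline loading = (chaperone alone − buffer)/monomer.
- Net loading = total − baseline.

All three belong in the report, and uptake is established only when net loading exceeds replicate uncertainty. Nucleotide lost on the column makes the loadings lower bounds. UV detection also cannot see new nucleotide replacing old, which would require labeled ATP and a suitable detector.

The claim of product needs a time course from unfractionated mixtures, beginning at zero. She should deduct the ADP formation rates of chaperone alone and ATP alone from the full reaction's rate, then divide by monomer concentration. Phosphate release, a mock purification, and active-site mutants, each with its own baseline, would test whether that activity belongs to the chaperone.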